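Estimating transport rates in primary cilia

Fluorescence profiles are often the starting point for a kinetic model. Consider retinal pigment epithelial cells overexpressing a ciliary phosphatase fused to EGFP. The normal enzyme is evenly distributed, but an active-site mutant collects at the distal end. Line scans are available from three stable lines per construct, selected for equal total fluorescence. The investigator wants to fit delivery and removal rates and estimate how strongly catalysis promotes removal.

A fit will convert any accumulation into rates, including one caused by the label. Before modeling, repeat the comparison with an unrelated monomeric tag.

Many GFP variants associate weakly with themselves, which could hold a fusion wherever it becomes concentrated. An active enzyme may stay below that concentration, for instance by limiting its own delivery. An artifact can therefore appear in the mutant alone. Equal total fluorescence does not ensure equal concentration at the tip, and every stable line carries the same label.

1. Check the fluorescent protein variant. Ordinary EGFP is a weak dimer.
2. Fuse both enzymes to an unrelated monomer, such as mCherry, preserving the promoter, linker and fusion position.
3. Image all four constructs at similar expression, and verify that the retagged normal enzyme is biologically active.
4. Plot intensity from base to tip. From mean intensities, calculate (tip − background)/(shaft − background). A value near one means no enrichment. Ask whether the mutant exceeds the normal enzyme under both tags, relative to variation between lines.
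5. Image an intraflagellar transport marker in a second color. Its distribution reveals whether the machinery also accumulates, and kymographs reveal whether the mutant moves with it.
6. Model only features seen with both tags. Persistent accumulation justifies examining delivery, retention and retrieval. Accumulation that disappears should be reported as a likely tag artifact and excluded from the fit.

Red proteins can also mislocalize, so settle disagreements with monomerized GFP, a small epitope tag or antibody staining of the untagged mutant, ideally at native expression. If such evidence already confirms the pattern, retagging is less necessary.

Evidence for this artifact is limited and mostly qualitative. Its frequency is unknown and self-association remains a proposed cause, so the answer must be established for the protein at hand.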